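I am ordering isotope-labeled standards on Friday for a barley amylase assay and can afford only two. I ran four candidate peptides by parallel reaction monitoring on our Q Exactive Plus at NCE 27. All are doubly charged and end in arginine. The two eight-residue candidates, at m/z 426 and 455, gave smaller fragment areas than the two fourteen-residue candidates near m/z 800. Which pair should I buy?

Rerun the short pair before choosing, because NCE 27 probably overfragments them. It corresponds to a direct collision energy of about 21-22, whereas such peptides usually respond best on this instrument at 10-12.

Set direct energy to its minimum, 10, and add 2 per injection until fragment areas clearly decrease. They may decrease from the outset, in which case keep 10 and label it a maximum at the instrument limit. Longer peptides may gain little from tuning, so your ranking could reverse. Buy the pair with the strongest clean fragments in barley digest at their own best settings.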